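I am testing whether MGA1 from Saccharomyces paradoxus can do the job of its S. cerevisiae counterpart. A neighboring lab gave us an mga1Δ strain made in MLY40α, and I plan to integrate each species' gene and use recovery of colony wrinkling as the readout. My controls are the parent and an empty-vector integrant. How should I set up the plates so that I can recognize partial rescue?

Check your host first, because it probably lacks two functions. MLY40α has a stop mutation in RIM15, 1216G>T, absent from its partner MLY41a. This hardly affects wrinkling until MGA1 or TPK2 is also lost, when much of the structure goes. Your controls all share the allele, so they would make MGA1 seem more important by itself than it is.

Sequence RIM15 in the gift strain and in MLY41a. Delete MGA1 in the confirmed RIM15⁺ stock, then add your constructs. Plate everything together on yeast extract and peptone agar containing 0.5% glucose, and score coded photographs after six days. Judge each strain against its own parent, because being MATα carries a small additional reduction in complexity unrelated to RIM15.

The clean deletion may be too mild to reveal partial rescue. You can then use the gift strain deliberately as a sensitized host, reporting the result as complementation in a rim15 mga1Δ double mutant. Support for the interaction comes from visual scoring, so include a RIM15-restored version, which should show only the mild deletion phenotype.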